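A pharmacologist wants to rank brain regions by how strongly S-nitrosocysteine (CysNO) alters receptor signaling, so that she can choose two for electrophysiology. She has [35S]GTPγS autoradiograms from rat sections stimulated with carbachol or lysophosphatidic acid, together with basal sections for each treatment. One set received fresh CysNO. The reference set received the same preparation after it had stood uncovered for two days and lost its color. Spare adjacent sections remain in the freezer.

Begin with what each section reports. Let R be a region's untreated response, meaning agonist minus basal binding. Fresh donor multiplies it by f, and aged stock multiplies it by a. The available ratio is therefore fR/aR = f/a, which equals f only when a = 1.

Fading establishes that CysNO has gone, but tells us nothing about a. Stock aged in light and air can nearly abolish stimulated binding, probably through decomposition products. As a approaches zero, the ratio balloons, inhibition can look like enhancement, and noise can decide the ranking. The evidence covers only one donor and aging condition, so a must be measured.

Run untreated, pH-matched vehicle, fresh and aged treatments together on the spare sections. Include adenosine A1, which fresh donor barely affects. Loss of every response disqualifies the aged reference.

Calculate f = (fresh agonist − fresh basal) / (untreated agonist − untreated basal), and rank regions by its departure from 1. Before choosing, confirm that fresh S-nitrosoglutathione acts similarly and that 1 mM dithiothreitol during labeling reverses the effects.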